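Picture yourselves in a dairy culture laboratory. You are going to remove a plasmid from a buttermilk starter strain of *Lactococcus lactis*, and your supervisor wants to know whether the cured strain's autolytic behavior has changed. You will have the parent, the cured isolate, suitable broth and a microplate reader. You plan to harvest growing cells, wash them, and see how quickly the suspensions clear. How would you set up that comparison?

Most of you would add Triton X-100, incubate at 30 °C, and take matching curves to mean that nothing changed. The flaw is that detergent can erase a difference between strains. Simply omitting it may not help, since both strains may barely lyse at 30 °C. There are prophage-cured lactococci that outpace their parent only when the buffer is plain and the temperature is 37 °C. We don't know that plasmid loss does likewise, so we look.

Draw a square with four boxes. Label the columns "no Triton" and "0.05% Triton", and the rows 30 and 37 °C. Every box gets both strains, from at least three independent cultures each, washed and suspended in phosphate buffer. Read OD600 every 15 minutes and subtract the blank. Divide each reading by the starting one, subtract that from one, and multiply by 100 to get percentage lysis.

Within each box, ask whether the strains differ by more than replicate cultures do. Now circle "no Triton, 37 °C". Get that result before you tell your supervisor the strains are alike.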